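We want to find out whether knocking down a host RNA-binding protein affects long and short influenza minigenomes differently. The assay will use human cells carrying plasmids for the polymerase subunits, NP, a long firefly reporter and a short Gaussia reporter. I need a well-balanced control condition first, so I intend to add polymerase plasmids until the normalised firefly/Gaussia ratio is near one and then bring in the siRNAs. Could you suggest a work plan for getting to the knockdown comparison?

Choose your control condition by its raw co-transfected firefly signal, and raise NP whenever you raise polymerase. Every knockdown effect will be measured against that condition, so it needs healthy expression of the long reporter.

In HEK 293T cells with reporters bearing WSN NP untranslated regions, polymerase added without NP pushes the normalised ratio towards balance but reduces raw expression, firefly above all. Assume your setup could do the same. You might then mistake firefly sinking into background for a lack of response to knockdown.

Using control siRNA, compare your starting mix with extra polymerase and with extra polymerase plus NP. Hold total DNA constant with filler, transfect the reporters individually and jointly in four wells each, and read 24 hours after plasmid transfection. Divide the joint firefly/Gaussia ratio by the individual one, and examine all four raw signals against the starting mix.

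Expect polymerase plus NP to give the most firefly in joint wells. Take the mix that does so, and use it unchanged for both control and targeting siRNAs, reporting raw signals beside the ratios.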